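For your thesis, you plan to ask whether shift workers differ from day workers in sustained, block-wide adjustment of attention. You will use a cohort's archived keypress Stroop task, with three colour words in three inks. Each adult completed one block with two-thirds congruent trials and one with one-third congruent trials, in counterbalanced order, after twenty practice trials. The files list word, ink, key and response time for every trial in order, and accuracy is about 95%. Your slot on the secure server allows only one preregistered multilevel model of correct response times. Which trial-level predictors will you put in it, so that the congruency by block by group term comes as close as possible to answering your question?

With three words and three inks, the one-third congruent block makes every pairing equally likely, assuming balanced lists. In the two-thirds block, each word appears in its own ink four times as often as in either other ink. The blocks therefore differ in how well words predict keys, as well as in how much attention words deserve.

A contingency predictor is tempting, but pairing probability is fixed by congruency and block together. It would be redundant with the interaction I want, and there are no unbiased items to separate them.

Recent history also differs, and that does vary within blocks. Mostly congruent lists supply more congruent predecessors, after which interference tends to be larger. A group difference in this brief carryover could masquerade as sustained adjustment. Word and ink repetitions also occur in different mixtures, and a word can retrieve the key last paired with it several trials ago, though results differ between labs on how much of the congruency by block effect this explains. Response rhythm changes too, because easier lists run faster.

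These influences must be allowed to differ by group, or their group differences could remain in my target term. Errors are too rare to dominate, although previous errors are easily coded. Counterbalancing should prevent systematic order bias, and twenty practice trials leave some learning that trial position can absorb.

I will fit log correct response time with congruency, block and group fully crossed, adding previous congruency and previous log response time, each crossed with current congruency. I will also include word repetition, ink repetition and their interaction, whether the current key matches that last used for this word, previous error, ink, trial position and block order. Every history term will interact with group, and participants will have random intercepts and congruency by block slopes. As a precaution, I will compute lags before removing errors. I am fairly confident this removes most short-lived carryover, but the result will still combine sustained attention with cumulative contingency learning.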